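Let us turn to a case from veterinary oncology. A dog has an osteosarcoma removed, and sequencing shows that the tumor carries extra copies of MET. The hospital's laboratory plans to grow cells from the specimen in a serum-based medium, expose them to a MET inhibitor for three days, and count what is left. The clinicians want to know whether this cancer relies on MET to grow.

An amplified receptor can still need its ligand. For MET that is hepatocyte growth factor, HGF, and serum, even with EGF and insulin, may not replace it. Cells without it may just sit there, making your inhibitor look useless. So add HGF at first plating, trying 250 ng/mL, and keep one dish without. Test drug against vehicle in both media, and count at the start too. If controls didn't multiply, you can't claim resistance. This rests on limited mouse evidence, and labs get mixed results, so check it in the dog's cells.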